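Two copies of a first exon can give one plant gene two transcripts. When these are amplified and cloned, the minor one may supply most clones, probably because their leader sequences differ. Repeating the reaction repeats the error, whereas another primer can expose it. In general, proportions after copying depend on how well each template copies.

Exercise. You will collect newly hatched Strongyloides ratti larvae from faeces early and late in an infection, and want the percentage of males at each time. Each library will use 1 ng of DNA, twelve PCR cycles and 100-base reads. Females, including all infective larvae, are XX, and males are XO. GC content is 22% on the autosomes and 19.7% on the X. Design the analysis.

Solution. Sex must be inferred from the relative amounts of sequences amplified together, so a template that lags will be underestimated in every replicate. The autosomes may be favoured as the minor transcript is, leaving the X short and inflating both male estimates. Unlike the botanist, you have no gene-specific primer to exchange, and need a sample of known composition.

XX individuals of this species can yield an X:autosome depth ratio of roughly 0.68, probably because very AT-rich fragments amplify poorly. This can account for an entire apparent male signal. Since results elsewhere are mixed, begin by testing your own protocol. Sequence replicate libraries of infective larvae, using 1 ng, twelve cycles, and the same polymerase, platform and filters. Their ratio is the baseline b.

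For a pool with ratio R, assuming equal DNA per larva, calculate m = 2(1 − R/b). If b were 0.68, ratios of 0.68, 0.51 and 0.34 would mean 0%, 50% and 100% males.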